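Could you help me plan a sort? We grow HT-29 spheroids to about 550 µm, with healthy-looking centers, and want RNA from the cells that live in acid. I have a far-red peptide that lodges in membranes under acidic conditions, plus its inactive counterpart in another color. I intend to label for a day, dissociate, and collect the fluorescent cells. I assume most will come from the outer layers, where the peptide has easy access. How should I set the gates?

A quick sort on that one color would mix nonspecifically coated rim cells into your acidic fraction, and you would attribute the brightest cells to the wrong place. After a day with pH-low insertion peptide (pHLIP) variant 3, expect the core to far outshine the surface. The likely explanation is that inserted molecules are retained, letting signal accumulate in the acidic interior despite limited access.

Map the labeling before you sort. Give intact spheroids 2 µM variant 3 for 24 hours, and treat others with K-pHLIP, the control that cannot insert in response to acid. Wash, fix in 4% paraformaldehyde, and take 5 µm equatorial cryosections. Plot background-subtracted intensity in 20 µm depth bins.

Look for moderate staining by both peptides in the outer 50 µm, a dip around 50-100 µm, and then a strong rise in pHLIP alone. That last zone is your target. To allow for the different dyes, use S(d) = P(d) − K(d) × P(rim)/K(rim), where P and K are probe and control intensities at depth d. Should the center stay dark, vary labeling time and spheroid diameter to learn whether delivery or acidity is lacking. This check matters because the pattern is established in just one colorectal line, and may fail with brief labeling, other variants, or small or necrotic spheroids.

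For the sort, label fresh, intact spheroids with both peptides, then wash and dissociate them. Compensate for spectral overlap using single-color samples. Collect pHLIP-positive, control-negative cells as the acid-exposed fraction, leaving out the double-positive cells expected from the rim. Collect pHLIP-negative cells for comparison.

In the RNA data, enrichment of oxidative phosphorylation and fatty acid metabolism transcripts would indirectly support acid exposure. Do not assign either fraction a numerical pH without a separate calibration.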